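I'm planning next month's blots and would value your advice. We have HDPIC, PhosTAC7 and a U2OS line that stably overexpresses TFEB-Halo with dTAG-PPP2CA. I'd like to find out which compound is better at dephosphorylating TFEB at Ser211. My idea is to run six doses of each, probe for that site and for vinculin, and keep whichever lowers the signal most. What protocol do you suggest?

I suggest using BDPIC in place of either. Both of your compounds make TFEB-Halo dwindle with increasing dose in these cells, and neither gives the faster band typical of dephosphorylated TFEB. Ranking them against vinculin could just reward the one that removes more protein.

First, make TFEB-dTAG and bromoTAG-PPP2CA, since BDPIC cannot engage your Halo fusion. Make a companion line carrying the catalytically inactive H118Q phosphatase as well.

Next, expose both lines to vehicle or 100 nM BDPIC for two hours, a treatment that dephosphorylates TFEB with these tags. Probe every lysate for phospho-Ser211 and total TFEB, divide the first signal by the second, and note where the total band runs. A shift or a reduced ratio belongs to your tagged phosphatase only if it needs both the compound and the active enzyme.

The missing shift with the Halo bridges does not exclude a change at an individual site, which the same ratio and controls could reveal. For getting TFEB dephosphorylated, though, BDPIC outperforms both, so begin next month with the cloning.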